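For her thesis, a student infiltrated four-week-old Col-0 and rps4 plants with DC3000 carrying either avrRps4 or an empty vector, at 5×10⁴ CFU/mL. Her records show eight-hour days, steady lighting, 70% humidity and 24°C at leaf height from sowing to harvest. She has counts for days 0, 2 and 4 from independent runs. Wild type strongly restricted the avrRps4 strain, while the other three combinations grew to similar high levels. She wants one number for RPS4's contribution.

A knockout comparison can understate a gene's role when another defense substitutes for it. In Columbia, that can happen to RPS4 around 22°C, partly through SNC1. These plants spent their lives at 24°C, where that backup is expected to be ineffective. The ordinary comparison is therefore appropriate, and it can be built up as follows.

1. Bacteria multiply, so a defense that slows them changes the final count by some factor. Convert each count per leaf area to log10, which turns factors into differences. Check that day-0 values agree across groups.

2. With the empty vector, the final count reflects the starting dose and the growth that basal defense allows. Call its mean log10 value V. Similar V values in both genotypes, as here, give no sign of elevated basal defense in the mutant.

3. With avrRps4, the same influences operate, and effector recognition adds further restriction. Call that mean A. For a given genotype and day, V − A isolates the protection due to recognition.

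4. Wild-type protection includes RPS4, whereas knockout protection includes only what works without it. The gene's nonredundant contribution is therefore:

   C = (V − A) in wild type − (V − A) in rps4.

5. Her knockout supports both strains about equally, so the second term is near zero and nothing is masking the loss. Her wild type is well protected, so heat has not disabled the receptor. C is approximately the whole of wild-type protection.

6. Compute C within each run for the same sampling day, then give the mean and a confidence interval across runs. Raising 10 to the power C expresses it as a fold effect.

She can report this value for Col-0 at 24°C without further temperature trials or double mutants. Outcomes at this setting differ between laboratories, so anyone repeating the work should check the same controls. Hers already support the straightforward reading.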